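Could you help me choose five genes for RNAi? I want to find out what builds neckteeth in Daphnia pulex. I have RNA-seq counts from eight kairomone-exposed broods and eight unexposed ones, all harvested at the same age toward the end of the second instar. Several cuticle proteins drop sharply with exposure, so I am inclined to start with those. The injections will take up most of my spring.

Rebuild the ranking first. Those cuticle genes could look repressed simply because exposed broods were further from molting, despite their identical age.

Color a PCA of your 500 most variable genes by the premolt markers kkv and nvd1, identify molt sub-stages, and keep those with replicates of both treatments. Take the first principal component of the markers' variance-stabilized counts as phase. Within each sub-stage, run a likelihood-ratio test of `~ phase + treatment` versus `~ phase`, provided the treatments' scores overlap. Choose targets whose effects survive, including cuticle genes, which can follow both molt and cue.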